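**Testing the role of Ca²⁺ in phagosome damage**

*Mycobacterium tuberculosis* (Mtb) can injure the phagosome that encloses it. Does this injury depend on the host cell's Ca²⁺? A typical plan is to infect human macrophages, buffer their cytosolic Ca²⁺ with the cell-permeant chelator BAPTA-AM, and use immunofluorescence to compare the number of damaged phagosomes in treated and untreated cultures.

The usual approach is to count galectin-8-positive compartments and interpret a decrease as protection, but here the treatment disables the marker. In Mtb-infected THP-1 and iPSC-derived macrophages, 50 μM BAPTA-AM abolishes galectin-8 recruitment although the phagosomes are still damaged. Galectin-3 continues to label them, so build the experiment around it.

1. Infect at a multiplicity of infection of 2 and allow 2 hours for uptake. Include Mtb ΔRD1 as a damage-deficient control.
2. Add 50 μM BAPTA-AM, 50 μM EGTA-AM or no chelator. EGTA-AM binds Ca²⁺ more slowly and, at this dose, abolishes neither the local Ca²⁺ signal nor galectin-8 recruitment.
3. Fix at 2.5 hours post-infection and immunostain both galectins in the same cells.
4. Score damage from galectin-3 in every arm, counting each positive compartment whether or not it carries galectin-8. This step matters most. Requiring both markers would discard the damaged phagosomes in the BAPTA-AM arm, and changing markers between arms would compare unlike measurements.
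5. Present galectin-8 on its own as a Ca²⁺-dependent response. Any score that pools the two inherits its bias.
6. For each arm, divide the number of double-positive compartments by the total number positive for galectin-3. A collapse with treatment shows that galectin-8 is under-reporting.
7. If both markers decline, or galectin-3 is too sparse to count, measure leakage directly before claiming protection. Release of preloaded dextran is the first assay to try.

Galectin-3 gives an incomplete count. Without chelator, it labels fewer phagosomes than galectin-8 and tends to arrive later, possibly because it needs more extensive damage. Its labelling rises under BAPTA-AM in THP-1 cells, but whether that reflects greater leakage is unsettled. Use it to decide whether damage persists, and when it remains on phagosomes that lack galectin-8, classify them as damaged.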